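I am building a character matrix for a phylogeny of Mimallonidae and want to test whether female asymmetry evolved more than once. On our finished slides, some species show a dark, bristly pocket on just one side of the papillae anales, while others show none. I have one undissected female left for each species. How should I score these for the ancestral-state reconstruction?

Base your scores on new dissections, photographed before extension. Those dark pockets may be pouches holding loose male setae, which extension can largely expel, so your tree could end up mapping preparation losses.

Image each macerated tip while it is retracted, unbrushed and unflushed. Extend it slowly, save each side's contents separately, and image it again. Compare the contents with the male's deciduous setae. Score asymmetry from the two pouch walls, since equal pouches look unequal when only one is full. This loss is poorly documented, so check your image pairs for it.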